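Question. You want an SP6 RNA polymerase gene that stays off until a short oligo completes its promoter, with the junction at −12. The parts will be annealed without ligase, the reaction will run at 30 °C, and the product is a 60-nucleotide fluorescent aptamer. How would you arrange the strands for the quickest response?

Model answer. The finished recognition site will have a break in one of its two strands. An enzyme need not tolerate both breaks equally, perhaps because they disturb its binding differently, so designs with identical sequences can run at different speeds. Choosing arbitrarily here could give a needlessly slow switch.

Which strand matters has to be measured. For T7 polymerase at 30 °C, a template nick at −12 performs close to an intact promoter, whereas a non-template nick roughly doubles response times. For its relative SP6, this is only a suspicion.

I would start with a continuous non-template strand, end the template strand at −12, and add the completing oligo at least equimolar. I would also build the opposite arrangement, run both beside intact and activator-free controls with one transcript and enzyme batch, and keep the switch with the steeper early slope.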